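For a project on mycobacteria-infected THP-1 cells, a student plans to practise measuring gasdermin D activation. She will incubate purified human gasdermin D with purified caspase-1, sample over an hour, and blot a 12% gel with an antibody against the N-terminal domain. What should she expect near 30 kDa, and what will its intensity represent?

Model answer. She is assigning a fragment by size, which is unsafe if a sample contains different fragments of nearly equal length. Mycobacteria-infected THP-1 cells can contain such a pair, both bound by two different antibodies, with only the upper matching the pore-forming fragment. Their sum overestimates activation.

That error requires a source of the second fragment. Her tube contains just one protease, which cuts gasdermin D at a defined site between its domains. The products are the N-terminal fragment of about 31 kDa and a C-terminal piece of about 22 kDa, which runs well clear. She should therefore expect one band near 30 kDa, strengthening as the full-length protein fades. It represents the pore-forming fragment, and she can quantify it by routine densitometry.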